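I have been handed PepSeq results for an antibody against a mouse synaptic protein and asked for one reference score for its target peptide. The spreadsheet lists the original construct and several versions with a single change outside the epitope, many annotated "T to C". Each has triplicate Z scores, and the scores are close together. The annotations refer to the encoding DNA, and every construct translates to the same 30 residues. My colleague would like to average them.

Those C annotations make me pause. Introducing a lone cysteine tends to depress PepSeq enrichment even well outside the epitope, and other flanking amino acid changes can push Z either way. Averaging such variants would give me a poor wild-type reference.

Here, though, C means cytosine, and the changes are synonymous. The antibody meets the same peptide every time, with no new cysteine and no altered flank. I will average the replicates for each construct, average those means, and report the result with its spread, as my colleague suggested.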